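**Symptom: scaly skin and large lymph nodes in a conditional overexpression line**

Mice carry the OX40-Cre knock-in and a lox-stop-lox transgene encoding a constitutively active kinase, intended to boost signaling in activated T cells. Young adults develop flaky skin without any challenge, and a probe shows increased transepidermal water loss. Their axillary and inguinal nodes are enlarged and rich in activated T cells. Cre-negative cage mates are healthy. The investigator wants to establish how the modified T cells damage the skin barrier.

**Likely cause.** The kinase may be acting in keratinocytes. OX40-Cre recombines extensively in epidermis and hair follicles even in healthy mice, so regard the transgene as switched on in both skin and T cells. Damaged skin can itself activate normal T cells and enlarge nodes. Cre-negative controls cannot distinguish these explanations.

**Quick check.** Examine the spleen and mesenteric nodes. Enlargement restricted to skin-draining nodes suggests a cutaneous origin.

**Remedy.** The transplants in steps 4 and 6 are decisive.

1. Breed with one maternally transmitted Cre copy, because paternal transmission often causes germline recombination. Include a Rosa26 Cre reporter.
2. Section skin from healthy Cre-positive reporter mice. Do not substitute OX40 staining, which may be negative despite recombination.
3. Measure stop cassette excision in sorted keratinocytes and T cells.
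4. Reconstitute irradiated, congenically marked, Cre-negative hosts with Cre-positive marrow that carries or lacks the transgene. Confirm chimerism at eight to twelve weeks, and then follow water loss and lesions.
5. Use Rag-deficient recipients if surviving host T cells might suppress disease. To exclude other blood lineages, transfer purified T cells in large numbers, which limits activation caused by lymphopenia.
6. Give wild-type marrow to mutant and control hosts.

**Interpretation.** Disease caused by the modified T cells should travel with the donor cells. Disease that stays with mutant hosts points to the skin. If lesions persist after crossing the line onto a Rag-deficient background, even with delayed onset, T cells are not required.

**Related finding.** A strong excised band in ear-notch DNA can come from epidermis. Test sorted B cells and Cre-negative littermates before concluding that excision was inherited.

**Caution.** Support comes from reporter imaging and one floxed gene, so step 3 is needed for this allele. The reason for the epidermal activity is unknown, and most other organs have not been mapped.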